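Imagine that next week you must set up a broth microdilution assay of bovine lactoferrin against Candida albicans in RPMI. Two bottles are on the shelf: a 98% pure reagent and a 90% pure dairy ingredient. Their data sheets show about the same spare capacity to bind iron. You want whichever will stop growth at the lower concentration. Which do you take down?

Take both, because those sheets cannot rank them. Filling lactoferrin with iron does abolish measurable inhibition. But strip iron from two products identically, and the purer can still be roughly eight times weaker, for reasons we don't know. Nor must the cruder one win. So measure their minimum inhibitory concentrations side by side, in replicate. If they disagree beyond the scatter, assay untreated, depleted and loaded portions of each, rechecking protein and iron. Comparing within a bottle tests iron, while comparing depleted portions tests source. Then use the bottle that inhibits at the lower measured dose.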